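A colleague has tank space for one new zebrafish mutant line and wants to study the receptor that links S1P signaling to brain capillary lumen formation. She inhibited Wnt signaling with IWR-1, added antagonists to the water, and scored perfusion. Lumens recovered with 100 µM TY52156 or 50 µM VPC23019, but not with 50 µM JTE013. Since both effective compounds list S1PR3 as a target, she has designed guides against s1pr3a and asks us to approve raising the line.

Approving this could commit months of breeding to the wrong gene, because the shared target comes from mammalian pharmacology. At her concentrations in zebrafish, TY52156 acts selectively on S1pr1, while VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. The likely common target is therefore S1pr1. Her JTE013 result excludes nothing, since that dose does not even rescue S1pr2 overexpression.

These assignments come from limited phenotypic evidence without binding measurements, so she should check them before filling tanks.

1. List the receptors in the tissue. Embryonic brain capillaries express s1pr1 and s1pr5a, with very little s1pr2 or s1pr3b.
2. Inject one receptor mRNA per group at the one-cell stage. Begin with 150–300 pg of s1pr1, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a, and adjust until each phenotype is reproducible.
3. Expose every group to each antagonist at her concentrations, or to vehicle, from 5.5 to 24 hours post fertilization (hpf). Including receptors that a drug supposedly spares matters most, because those groups reveal a mistaken label.
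4. Compare the fractions of affected embryos. If TY52156 rescues only the s1pr1 group, her perfusion result points to s1pr1. The claim of selectivity extends only to the receptors injected.
5. Repeat the vessel assay with the validated treatment and 20 µM IWR-1 from 29 to 48 hpf. Expect IWR-1 alone to leave roughly a quarter of capillaries perfused, and the antagonist to improve this. Normal vessels with antagonist alone are expected. Stop at 48 hpf, since VPC23019 causes brain bleeding when given over the following day.
6. Knock out the candidate transiently with CRISPR and apply IWR-1 again. Loss of s1pr1 should partly restore lumens.

We recommend holding the s1pr3a guides and giving the tanks to the gene supported by both rescue and knockout.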